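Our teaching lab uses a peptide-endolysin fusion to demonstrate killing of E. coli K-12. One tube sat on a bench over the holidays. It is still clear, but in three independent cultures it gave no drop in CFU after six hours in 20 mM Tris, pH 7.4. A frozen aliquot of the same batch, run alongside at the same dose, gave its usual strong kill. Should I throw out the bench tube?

Yes, discard it. Trying other buffers and pH values matters when a fusion has never killed under the assay conditions, since those conditions might be hiding its activity. Your frozen aliquot killed the same cells in the same Tris over the same period, so the assay suits this protein. The straightforward reading is that the bench tube lost activity.

Record log10(untreated CFU/treated CFU) at six hours for both aliquots, and note the storage lapse. Thaw fresh stock for the class, and run the usual untreated control beside it.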